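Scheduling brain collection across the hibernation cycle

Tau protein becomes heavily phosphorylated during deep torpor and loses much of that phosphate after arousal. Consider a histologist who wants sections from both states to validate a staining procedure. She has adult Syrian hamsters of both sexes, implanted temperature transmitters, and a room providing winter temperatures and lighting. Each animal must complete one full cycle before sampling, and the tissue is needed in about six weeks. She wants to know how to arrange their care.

Cold and short days alone will probably miss this deadline, because hamsters with abundant food wait around three months. They are facultative hibernators, and a dwindling food supply is a strong signal to begin. Applied after acclimation, it brings onset forward by some two months.

1. Secure approval that specifically includes food restriction in the cold. Failure to arouse can be fatal. Fix the weight loss and bout length at which an animal will be rewarmed and refed.
2. From day 0 through day 20, house animals individually at 5 °C with eight hours of light and ordinary feeding. Water must always be available.
3. Manage weight so that it lies between 115 and 135 g on day 21. About 8–10 g of food a day, tailored to the individual, helps. Those exceeding 140 g often fail to hibernate properly.
4. Take out stored food without destroying the nest, since a hoard cancels the shortage.
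5. Supply 10 g on day 21, 5 g on day 22, and 3 g on each later day. Nearly all animals of either sex should enter torpor near day 31.
6. Record core temperature at intervals of 90 minutes or less. Accept a cycle only if deep torpor ends in spontaneous rewarming, and time collection from these traces.
7. Observe each torpid animal's breathing for about five minutes every day. Summon a veterinarian at once if none is detectable.

The three preparatory weeks matter. Briefly acclimated animals may enter torpor yet fail to keep cycling, probably because their brown fat is underdeveloped.

These dates rest on one laboratory's experience, and the food type is uncertain. Three grams provides about 11 kcal as chow or 17 kcal as sunflower kernels, so pilot one and assess weight loss, onset and arousals. Six weeks yields only early cycles, and the procedure is inappropriate if underfeeding would confound the tissue measurement.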